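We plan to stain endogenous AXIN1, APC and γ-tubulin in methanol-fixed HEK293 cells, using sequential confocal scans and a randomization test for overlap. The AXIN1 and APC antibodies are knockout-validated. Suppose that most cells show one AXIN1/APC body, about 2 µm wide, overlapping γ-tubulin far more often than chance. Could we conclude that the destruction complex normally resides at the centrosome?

Cross-reactivity is the standard objection to centrosomal staining, but your knockout validation deals with it. The weaker link is the step from one transformed line to "normally". Your controls establish that the proteins are there, without establishing what put them there. A viral product that a line has carried since its founding can relocate native proteins, and the resulting structure passes every test of staining quality.

Your line expresses adenoviral E1B-55k, which can assemble endogenous AXIN1, APC, DVL2 and tankyrase into a perinuclear aggregate. Typically there is one, measuring 1–4 µm, so it fits your supposed result. You would risk presenting a peculiarity of HEK293 as a general organelle while overlooking dispersed complexes.

That doesn't make your body an artifact on position alone. Weakly induced AXIN1 can sit similarly in induced pluripotent stem cells, and observations in HEK293 derivatives differ among labs. Whether the bodies that overlap γ-tubulin involve E1B-55k is unresolved.

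For now you could claim overlap in these cells only. To go further, stain E1B-55k and γ-tubulin together with AXIN1, using direct conjugates if necessary. Segment the E1B-55k shell in three dimensions, fill it, and score associated bodies as their own class in at least 100 cells per condition. Next, ask whether the centrosomal bodies persist after two independent E1B-55k siRNAs, with a control and an immunoblot at about 72 hours. Mask any residual E1B-55k rods too. Call the localization normal only if it persists and also appears in an unrelated line with intact WNT signaling and no E1B-55k.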